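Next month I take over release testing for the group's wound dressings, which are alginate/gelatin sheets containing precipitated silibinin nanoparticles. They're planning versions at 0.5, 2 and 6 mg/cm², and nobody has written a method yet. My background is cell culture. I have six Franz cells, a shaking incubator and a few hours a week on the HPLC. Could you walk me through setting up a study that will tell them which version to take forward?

I'd compare all three in the Franz cells, but choose the medium first. Silibinin is so poorly soluble that plain buffer could saturate and make the versions look alike. A 1 cm² piece of the strongest holds 6 mg, against a receptor of typically 5 to 12 mL.

Shake excess silibinin for 24 to 48 hours in HEPES saline at pH 7.4 with 2.5 mM calcium chloride, adding 0.5, 1 or 2% polysorbate 80, then assay the supernatants. Avoid PBS, which strips calcium from alginate. Pick the lowest level that keeps samples below a third of saturation, and confirm 72-hour stability. For HPLC, start with C18, roughly 50:50 methanol and 0.1% formic acid, and 288 nm, summing the two diastereomer peaks.

Assay three unused pieces per version by disintegrating them in citrate and extracting with methanol. Then mount small punches on a wetted 0.45 µm hydrophilic membrane, checked for drug binding, with degassed medium, stirring and a 32 °C surface. Cover the tops and check for bubbles underneath. Run two cells per version on three occasions, ideally from separate batches, after a pilot that includes a blank dressing.

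Sample at 1, 2, 4, 8, 24, 48 and 72 hours, or until the intended dressing change. Replacing the whole receptor helps prevent saturation. That gives 42 samples per run, so use overnight autosampler sequences. Extract the spent dressings too, aiming for 90 to 110% total recovery. If the receptor still saturates, use bottles of 50 to 100 mL in the shaker, accepting that immersion exaggerates release, and spin out nanoparticles before injection.

Plot cumulative µg/cm² and percentage released, counting everything withdrawn. If the particles are amorphous, a higher loading might even release fewer micrograms, because drug can precipitate inside a persistent gel. That's uncertain for alginate/gelatin, but if you see it, have spent pieces checked for crystals by X-ray diffraction.

Agree the criteria beforehand: I'd advance the lowest loading that sustains useful delivery throughout wear and stays intact. Release alone can't define useful, so test surfactant-free extracts on fibroblasts or keratinocytes for viability and the intended activity. If 6 mg/cm² delivers little more than 2, choose 2.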